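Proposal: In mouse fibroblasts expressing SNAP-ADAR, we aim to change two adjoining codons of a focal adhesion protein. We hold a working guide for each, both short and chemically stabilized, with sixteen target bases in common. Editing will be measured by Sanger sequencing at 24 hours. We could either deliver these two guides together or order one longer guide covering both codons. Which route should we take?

Review: The case for a new reagent rests on the old ones needing the same foothold. Yet sharing a foothold costs little when each user soon releases it and its work persists. That is probably how these guides behave in HeLa cells, where overlapping ones can edit about as well together as with distant partners. Assuming otherwise could cost you two validated reagents in exchange for an untested one. Fibroblasts are an extrapolation, however, and the two routes haven't been compared directly.

Try the existing guides first, in one mix, each at the dose that works in your cells. Alongside, pair each with a non-overlapping guide that recruits the editor, matching the total dose. Similar yields would show that the overlap is harmless here. If every pairing loses editing, titrate the dose. Order the longer guide only if the loss is confined to the overlapping pair.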